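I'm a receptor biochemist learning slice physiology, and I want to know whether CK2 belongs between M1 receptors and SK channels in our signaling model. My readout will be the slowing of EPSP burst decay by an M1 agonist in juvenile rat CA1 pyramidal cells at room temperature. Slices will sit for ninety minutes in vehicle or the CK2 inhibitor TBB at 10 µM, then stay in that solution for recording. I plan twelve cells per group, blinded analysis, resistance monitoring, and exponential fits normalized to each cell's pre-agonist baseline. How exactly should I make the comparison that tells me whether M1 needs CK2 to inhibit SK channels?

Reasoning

The obvious comparison is the agonist's fold change in decay time constant in vehicle versus TBB. That treats decay as a proxy for SK activity, which works only if SK contributes similarly in both groups before the agonist arrives. Blinding and resistance monitoring cover bias and deteriorating recordings, and temperature is shared, so my attention goes to the ninety minute incubation.

CK2 phosphorylates calmodulin bound to SK and lowers its calcium sensitivity, so inhibition should, if anything, strengthen SK and speed the decay. But CK2 also regulates NMDA receptors, which supply calcium to synaptic SK channels, and TBB inhibits other kinases. If pretreatment already slows the decay or reduces SK recruitment, the agonist has little left to remove. Normalization would hide that shift, and occlusion would look just like blockade. Raw baselines would help, although similar values could conceal offsetting changes. M1 also closes other potassium channels, so slowing alone doesn't identify SK.

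I therefore need to measure how much SK remains available under TBB. Apamin does that directly, bypassing both receptor and kinase. I can't say that TBB will distort the readout, but I'm confident that two groups alone couldn't exclude it.

I would keep the planned groups and add interleaved vehicle and TBB cells that receive 100 nM apamin first, then agonist. I would analyze log time constants, with raw baselines shown and cells nested within animals. Within each pretreatment, the agonist effect without apamin minus its effect in apamin estimates the SK component. The test is whether that difference shrinks in TBB, reported as an interaction with its confidence interval.

If it shrinks while apamin alone still slows decay normally, CK2 provisionally belongs in the model. If it is preserved, CK2 is probably unnecessary, assuming TBB inhibited it. If TBB blunts the apamin response too, the lost agonist effect cannot place CK2 between M1 and SK.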